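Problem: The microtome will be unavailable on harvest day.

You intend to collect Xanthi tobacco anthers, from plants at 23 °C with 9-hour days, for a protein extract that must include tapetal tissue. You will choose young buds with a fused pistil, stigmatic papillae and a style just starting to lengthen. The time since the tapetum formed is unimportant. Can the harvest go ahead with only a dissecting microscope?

Assessment: Yes, it can. Sections become necessary when an open pistil is taken as proof that the anthers have no tapetum. In Xanthi under this regime, the inner tapetum develops ahead of carpel fusion and can lead it by around two days, so that inference fails.

Your buds are beyond that interval. Papillae and an elongating style show that the pistil has passed closure, and by then the tapetum is present. Its early start does no harm when all you require is that it has formed.

Action: Open each bud and confirm the fused pistil, the papillae and the short style. Pass over much older buds, since the tapetum breaks down later in anther development. Remove the anthers cleanly, freeze them promptly in liquid nitrogen, and note the selection features on the sample sheet. Draw from several plants so that the extract represents the batch.

There is no reason to wait for the microtome. Harvest on the planned day, using the pistil as your guide.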